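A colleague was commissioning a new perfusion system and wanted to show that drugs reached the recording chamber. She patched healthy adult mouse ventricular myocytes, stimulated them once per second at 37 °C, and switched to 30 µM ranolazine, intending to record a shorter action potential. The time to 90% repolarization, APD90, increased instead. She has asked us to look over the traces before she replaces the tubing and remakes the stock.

The tubing may be fine, since lengthening is the expected response here. Ranolazine does suppress late sodium current, but it presumably affects other repolarizing currents as well. The near absence of IKr in mice rules out only one candidate.

She should repeat the delivery check with 10 µM eleclazine. This more selective blocker shortens APD90 even in healthy cells, which apparently carry enough late current to matter. Because the supporting evidence is sparse, she should compare each cell with its own baseline and run equally long vehicle switches before judging the equipment.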